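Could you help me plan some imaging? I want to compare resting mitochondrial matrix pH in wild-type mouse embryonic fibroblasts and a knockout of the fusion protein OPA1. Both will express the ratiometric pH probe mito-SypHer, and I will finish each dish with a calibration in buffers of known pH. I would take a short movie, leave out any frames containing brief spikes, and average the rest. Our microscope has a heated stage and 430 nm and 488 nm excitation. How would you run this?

Your design will work with SypHer alone. Those spikes, called mitoflashes, cause trouble when people count them to estimate how often mitochondria depolarize. Knocking out OPA1 in mouse embryonic fibroblasts makes detectable flashes all but vanish, although depolarizations continue at around their normal frequency. Experience differs between labs, so someone asking that question should check their cells with a potential dye recorded alongside the probe.

You are measuring calibrated resting pH, which does not depend on whether a depolarization produces a visible flash. I would run it as follows.

1. Plate both lines at similar density and image them in the same medium at 37°C. Alternate genotypes through each session.

2. Choose low illumination and exposures that leave room for the probe to brighten without saturating the detector. Keep these settings for the calibration.

3. Record your short movie at both excitation wavelengths. Subtract background from each channel, outline the mitochondria, and divide the 488 nm signal by the 430 nm signal.

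4. Remove frames with spikes, as you propose, and average the remaining ratios for each cell.

5. Calibrate those same cells in high-potassium buffers containing ionophores such as nigericin and monensin, which bring internal pH to that of the buffer. Use several pH values that bracket the resting readings, and let the signal settle at each.

6. Fit ratio against pH and convert each cell's resting ratio using its calibration curve.

7. Repeat with independent cultures, average the cells within each, and compare genotypes using cultures as your replicates.

Go ahead with the single probe, and report each line's resting pH and the difference between them with a confidence interval.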